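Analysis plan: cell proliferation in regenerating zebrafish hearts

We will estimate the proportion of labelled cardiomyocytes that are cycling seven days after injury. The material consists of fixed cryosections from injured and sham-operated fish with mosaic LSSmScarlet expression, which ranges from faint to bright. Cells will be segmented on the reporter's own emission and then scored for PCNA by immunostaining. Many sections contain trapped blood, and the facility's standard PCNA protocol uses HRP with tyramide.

Sections used for native reporter segmentation will receive no hydrogen peroxide block before imaging. Trapped blood would ordinarily prompt one, but as little as 0.3% for 15 minutes at room temperature can eliminate LSSmScarlet emission. That would remove our denominator or restrict it to the brightest cardiomyocytes. PCNA will therefore be detected with a far-red dye-labelled secondary, making blood peroxidase irrelevant.

Because the extent of loss in fixed heart is uncertain, we will validate the complete procedure, including any antigen retrieval, on spare sections. Matched fields will be acquired before and after processing with unchanged settings, alongside a buffer-only control. Retention will be final intensity divided by initial intensity, each corrected for background. We will proceed only if faint cells remain detectable.

Should PCNA require tyramide, a control lacking HRP conjugate will show whether blocking is needed. We will also test reporter survival in the development buffer, which itself contains dilute peroxide. If blocking is unavoidable, cell masks will come from images taken before staining and registered to the PCNA images. The outcome for each fish will be PCNA-positive labelled cells divided by all labelled cells.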